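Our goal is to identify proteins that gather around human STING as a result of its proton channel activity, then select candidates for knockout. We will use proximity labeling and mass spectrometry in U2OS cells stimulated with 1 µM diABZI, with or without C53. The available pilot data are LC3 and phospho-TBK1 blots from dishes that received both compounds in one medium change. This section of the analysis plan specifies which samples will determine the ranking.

Candidates will be ranked only from dishes that receive C53 after STING has reached the Golgi. The pilot schedule can confine STING to pre-Golgi puncta, so proteins could vanish from its neighborhood simply because it occupies another compartment. Those puncta still activate TBK1, which means that absent LC3-II with normal phosphorylation cannot qualify a sample.

We will set the delay by imaging at 0, 30, 60, 90 and 120 minutes and calculating each cell's GM130-overlapping fraction of STING intensity. We will avoid TGN46 because it leaves the Golgi on STING activation. C53 will be added at the maximum, provisionally 60 minutes, provided LC3 puncta have not formed. It will remain through labeling and collection at two hours.

Each batch must show Golgi entry and exit on companion coverslips, using confocal optics to distinguish the stacks from adjacent vesicles. Because outside reports conflict, a simultaneous-addition arm will test whether confinement occurs here. Proteins will be ranked by depletion relative to diABZI alone, with changes in C53-only dishes flagged as possible unrelated drug effects.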